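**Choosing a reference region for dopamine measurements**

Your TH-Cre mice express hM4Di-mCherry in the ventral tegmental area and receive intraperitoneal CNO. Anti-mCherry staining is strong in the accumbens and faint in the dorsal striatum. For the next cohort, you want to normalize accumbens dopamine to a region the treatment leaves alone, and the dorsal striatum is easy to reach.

Do not adopt that reference yet. Faint staining shows little detectable receptor, but the fusion can underreport axons even after antibody amplification. Systemic CNO inhibits cell bodies, so release from unstained axons may also fall, and normalizing to it could hide your effect.

Stain matched mice expressing unfused mCherry identically, confirming similar cell-body labeling and checking for nigral spread. Treat any wider territory as potentially affected. Use the dorsal striatum as a reference only after measuring dopamine release there with and without CNO and finding it unchanged.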